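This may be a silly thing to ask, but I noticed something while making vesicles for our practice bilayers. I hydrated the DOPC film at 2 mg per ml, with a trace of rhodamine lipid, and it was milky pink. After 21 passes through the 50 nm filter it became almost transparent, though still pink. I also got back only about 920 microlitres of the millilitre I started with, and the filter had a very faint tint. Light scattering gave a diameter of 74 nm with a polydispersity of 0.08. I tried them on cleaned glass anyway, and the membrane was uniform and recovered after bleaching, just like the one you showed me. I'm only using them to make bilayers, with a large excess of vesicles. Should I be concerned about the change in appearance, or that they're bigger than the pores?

No, both are just what you should see after a good extrusion. The starting suspension is milky because it contains large, multilayered vesicles that scatter light strongly. Small vesicles scatter far less, so the same amount of lipid looks almost clear.

A diameter of 74 nm is typical for a 50 nm filter. Vesicles deform as they squeeze through the pores, and light scattering weights the average towards the larger ones. Your polydispersity of 0.08 indicates a narrow distribution. The missing 80 microlitres is ordinary holdup in the extruder, and the faint tint is a little retained lipid, which won't matter when you use an excess. A uniform bilayer that recovers after bleaching is the test that counts, and yours passed.

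Keep the rest in the dark at 4 °C, without freezing, and use them within about a week. Make the next batch the same way.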